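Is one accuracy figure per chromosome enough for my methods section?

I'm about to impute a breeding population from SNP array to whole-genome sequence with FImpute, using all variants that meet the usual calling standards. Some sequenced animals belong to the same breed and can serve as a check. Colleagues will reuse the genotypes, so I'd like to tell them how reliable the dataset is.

A quick table of averages would make the genome look uniformly reliable while hiding megabases of bad genotypes. The main suspects are places with abundant sequence variants but little array coverage, and just one can also terminate FImpute's run for a whole chromosome.

Locate them before you start. Compare variant and marker counts in each 1-Mb window with that chromosome's medians. No firm threshold exists, and not every outlier fails. After a crash, delete the most extreme block from reference, target and map files, renumber the markers and repeat. For sheep on OAR 3.1 with FImpute 2.2, omit chromosome 10 at 70–74 Mb from the outset, though the evidence is narrow and your counts should be checked.

For accuracy, use five-fold cross-validation on your same-breed sequenced animals, holding each fold out of the reference with only its array sites visible. Give colleagues the mean correlation between real and imputed genotypes for every window. Identify the density outliers you kept, label windows below about 0.7 unreliable, and show omitted intervals as untested.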